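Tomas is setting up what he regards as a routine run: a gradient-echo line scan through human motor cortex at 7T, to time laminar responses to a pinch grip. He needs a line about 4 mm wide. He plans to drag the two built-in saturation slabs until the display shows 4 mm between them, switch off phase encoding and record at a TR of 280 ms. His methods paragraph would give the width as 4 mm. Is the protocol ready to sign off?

It is not, because his line will be wider than the display says. With two built-in slabs in humans at 7T, his setting yields about 7–9 mm on some set-ups, and others reach that only with the slabs overlapping. His recording would not reveal this, since removing phase encoding adds all the remaining signal across the slice into one profile.

If a broader line were acceptable, he could measure at a positive gap and step down while enough centre signal remained. But narrowing this way suppresses the line itself. Going by experience at the scanner rather than a measured figure, reaching 4 mm would cost much of his signal.

He should program four Shinnar–Le Roux bands. The inner pair sit 3 mm apart and are 15 mm thick, with 7.8 ms, 110° pulses of time-bandwidth product 19. The outer pair are 120 mm thick, with 3.8 ms, 120° pulses of time-bandwidth product 2.7. The design uses 256 samples, maximum phase, 0.01% passband ripple, 0.1% stopband ripple and root flipping. This produces a line near 4 mm and largely suppresses leakage in motor cortex on a Siemens Terra, and is a starting point on other machines. SAR roughly triples, with the limit near a TR of 200 ms, so he should keep his 280 ms.

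In the session, he should shim and adjust transmit voltage over the hand area, then take phase-encoded FLASH images with and without saturation (0.39 × 0.39 × 3 mm, TE/TR 25/250 ms, 15°). The average of ten central profiles gives him the full width at half maximum, the leakage outside it and the share of centre signal kept. SAR and residual fat need checking before phase encoding goes off.

Tomas should replace the two slabs with the four bands, record at 280 ms, and put the measured width in his methods.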